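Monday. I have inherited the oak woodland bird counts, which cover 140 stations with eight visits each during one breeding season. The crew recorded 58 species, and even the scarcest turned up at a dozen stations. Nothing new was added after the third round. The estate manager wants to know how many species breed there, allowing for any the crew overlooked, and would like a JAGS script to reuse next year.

I'll append all-zero species to a multispecies occupancy model and sum the inclusion indicators to get richness N. Inclusion gets a Beta(0.001, 1) prior, and the logit-scale community means get normals with SD 2.25.

These excellent records tempt me to expect easy convergence. Yet under this setup, R-hat for N is worst when hardly anything was missed. The indicators mix so slowly that it can pass 1.5 or become infinite. Patchy counts would probably mix better, although their estimate would be wide and often too high.

So my first calculation is the chance of missing a bird, [1 − ψ(1 − (1 − p)^8)]^140, averaged over a pilot fit's community distributions of occupancy ψ and detection p. If that is near zero, I won't count on extra iterations to rescue R-hat.

I'll start the added species all off in one chain, half on in another and all on in a third. Then I'll assess the hyperparameters separately and plot N for each chain. A flat line at 58 could pass for precision, so any lasting sticking goes into the manager's report beside the estimate.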